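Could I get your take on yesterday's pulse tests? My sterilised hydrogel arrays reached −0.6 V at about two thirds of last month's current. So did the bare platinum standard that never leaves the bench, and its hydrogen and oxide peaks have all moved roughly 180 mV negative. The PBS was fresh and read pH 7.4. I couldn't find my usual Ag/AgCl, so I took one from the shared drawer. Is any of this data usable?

Most of it should be usable. The borrowed reference is almost certainly reading about 180 mV positive of your usual one, since all the platinum peaks moved together at unchanged pH. Your −0.6 V cutoff was therefore about −0.42 V on the old scale, which fits the lower current without implying sterilisation damage.

- Measure the borrowed electrode against a trusted Ag/AgCl in PBS with a high-impedance voltmeter, before refilling or cleaning it.
- If the offset is stable, add it to yesterday's potentials. Impedances and voltage excursions need no correction.
- Treat yesterday's charge injection limits as lower bounds. Repeat the runs if the offset drifts or you imposed an interpulse bias against that reference.

For the true limits, retest with a verified reference, running the platinum standard first.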